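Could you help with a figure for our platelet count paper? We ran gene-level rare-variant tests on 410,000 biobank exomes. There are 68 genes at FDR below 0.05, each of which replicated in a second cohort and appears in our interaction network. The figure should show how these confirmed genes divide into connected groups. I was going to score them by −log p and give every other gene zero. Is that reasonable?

A hasty HotNet2 analysis of significant genes alone can miss much of a pathway when a small cohort yields only a few hits. Causal genes just below the line get no heat, and diffusion cannot bring them back. For that kind of discovery work, I would loosen the FDR threshold to 0.5 and fall back on the top 20 if too few qualified.

You, however, have 68 replicated genes, and your question concerns how those genes group. You have ample input and are not relying on the network to make up for weak tests. Go ahead with your plan.

Keep the 0.05 threshold, use −log p for the 68, and leave the other scores at zero. Run HotNet2 and show the groupings under each of its four δ settings, pointing out which hold together throughout. Put any genes that join no group in a side panel, since lacking a network partner takes nothing away from a replicated association.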